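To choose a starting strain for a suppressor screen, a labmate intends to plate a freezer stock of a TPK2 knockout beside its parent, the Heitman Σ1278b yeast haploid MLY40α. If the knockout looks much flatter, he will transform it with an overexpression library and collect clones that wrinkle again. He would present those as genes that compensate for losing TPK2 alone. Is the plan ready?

It needs a different foundation. MLY40α carries a premature RIM15 stop, 1216G>T. In Heitman-lineage haploids, defective RIM15 barely alters wrinkling alone but enlarges the slight effect of deleting TPK2. His library hits could therefore be compensating for either missing function.

He should sequence that position in both stocks. If either reads T, as expected, he should remake the deletion in MLY41a, where RIM15 is intact, and compare it with that same MATa haploid parent. He should launch the screen only if the rebuilt knockout is flat enough to make rescue recognizable.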